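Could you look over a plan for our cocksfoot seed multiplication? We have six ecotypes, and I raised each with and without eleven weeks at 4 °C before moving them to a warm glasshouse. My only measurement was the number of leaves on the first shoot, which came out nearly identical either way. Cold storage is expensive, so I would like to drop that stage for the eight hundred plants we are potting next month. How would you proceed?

Keep the cold stage until you have measured flowering. In timothy, leaf number often stays level even when heading depends on cold, so your cocksfoot counts need validating against heading too.

Move chilled and unchilled plants into warmth together, under your production daylength. Follow them for about 100 days, noting heading dates and failures. Score generative main and side tillers separately, without counting extended stems whose apices remain vegetative as flowering. Drop chilling only where unchilled plants repeatedly head as early and as fully. State the photoperiod, because very long days can replace cold in timothy and might here.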